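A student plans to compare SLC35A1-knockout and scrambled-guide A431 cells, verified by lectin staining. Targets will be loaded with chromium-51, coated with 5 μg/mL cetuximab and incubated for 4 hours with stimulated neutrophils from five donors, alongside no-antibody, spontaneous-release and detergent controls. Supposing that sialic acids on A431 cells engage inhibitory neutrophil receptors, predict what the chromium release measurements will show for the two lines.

The chromium enters as chromate, is reduced and trapped inside the cells, and reaches the supernatant mainly when their membranes fail. The knockout might take up a different amount or leak at a different rate, but calculating specific release from each line's own spontaneous and detergent values corrects for both. Baseline leakage would only become troublesome at roughly a quarter to a third of the maximum, and losing sialic acid is unlikely to make these cells that fragile over four hours.

The next question is whether both lines carry the same amount of antibody, since EGFR is a glycoprotein and desialylation could alter its abundance or accessibility. However, cetuximab recognises a protein epitope, A431 cells carry roughly one to two million receptors each, and 5 μg/mL is about 33 nM, well above the dissociation constant. Both lines should be densely coated. It would probably take a large change in binding to mimic the loss of an inhibitory signal, and a modest one is more plausible. Flow cytometry for bound cetuximab would confirm this.

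Finally, neutrophils kill by tearing pieces from the target, so some label could end up inside neutrophils and be left in the pellet, along with label bound to debris. Those bites are small compared with the cytoplasm spilled when a target ruptures, and reduced chromium is poorly taken up again. These losses may lower the absolute values somewhat in both lines, but they should not reverse their order.

I therefore expect higher specific chromium release from cetuximab-coated knockout cells than from scrambled controls, because they no longer engage inhibitory receptors such as Siglec-9. Without antibody, both lines should stay near background, since removing inhibition supplies little activating signal. Absolute killing will vary among donors, but the paired comparison should generally favour the knockout.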